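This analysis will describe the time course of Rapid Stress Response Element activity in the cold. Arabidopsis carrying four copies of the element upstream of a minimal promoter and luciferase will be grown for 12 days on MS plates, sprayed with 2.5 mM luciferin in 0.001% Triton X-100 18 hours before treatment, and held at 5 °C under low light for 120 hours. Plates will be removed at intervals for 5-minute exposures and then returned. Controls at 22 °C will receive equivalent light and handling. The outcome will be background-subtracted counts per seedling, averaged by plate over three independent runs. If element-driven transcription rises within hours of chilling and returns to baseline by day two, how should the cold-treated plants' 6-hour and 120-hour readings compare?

Light output depends on the amount of active luciferase and on its supply of luciferin, ATP and oxygen, so I need to consider whether it will follow transcription over five days. The spray 18 hours beforehand lets previously accumulated enzyme react and its signal settle. By six hours of chilling, an early transcriptional rise should have had time to produce new enzyme, even with slower translation.

My main worry is that prolonged cold, or exhaustion of the single luciferin dose, could leave the plants unable to glow, so that reporter failure resembles a fading response. However, Arabidopsis acclimates at 5 °C and continues to make ATP and protein. A weak reporter consumes very little of a millimolar spray, and cold slows chemical decay. Some drift in sensitivity is plausible, but complete failure is unlikely. Since transcription is supposed to be back at baseline by day two, such drift would only lower an already low reading. Wounding a spare cold plate at 120 hours and seeing a fresh burst would confirm that the reporter still works.

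The opposite possibility is that cold preserves luciferase and keeps the late signal high. At least three days separate the end of the response from the last reading, so the active enzyme would need a half-life of days to retain most of its signal. With luciferin present, its effective lifetime is normally a few hours. Even a severalfold extension would leave little by then. Brief removal for imaging may warm the plates and alter brightness, but it should do so similarly at both times.

I expect the 6-hour reading to be clearly higher than the 120-hour reading, which should be back near baseline. The late value needn't match the 22 °C controls exactly, because temperature affects enzyme activity and seedling growth, but the curve should show a transient early response.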